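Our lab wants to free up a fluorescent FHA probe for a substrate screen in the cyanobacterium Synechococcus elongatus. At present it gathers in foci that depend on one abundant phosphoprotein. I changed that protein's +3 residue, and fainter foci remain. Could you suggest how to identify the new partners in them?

Calling those foci new partners could mean rediscovering the old one, which may still bind through another surface or sheer phosphosite supply. Replace its threonine with alanine first. If the foci vanish, your edit never released the probe. Then model the full phosphorylated complex, choose contacts outside the peptide, and mutate the protein, the probe, and both, controlling for phosphorylation, probe abundance, and aggregation. Check whether FHA domains with different tastes also follow this protein, which would point toward availability. Neither mechanism is established here, and a freed probe may reveal nothing else.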